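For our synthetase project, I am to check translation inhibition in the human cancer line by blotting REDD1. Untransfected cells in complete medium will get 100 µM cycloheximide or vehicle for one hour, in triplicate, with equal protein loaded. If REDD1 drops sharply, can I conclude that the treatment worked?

I would be using a quantity to judge a process, which is risky when losses also shape that quantity. Dividing yeast can appear to lack autophagy, probably because growth dilutes the reporter enzyme. Closer to home, days of synthetase knockdown can cut synthesis by about 70% without disturbing REDD1 or phospho-eIF2α. The cause is unknown, and such experiments need direct labelling for each target, followed by matched, prolonged inhibition if synthesis falls.

My treatment, though, lasts an hour. There are no days of adjustment, and REDD1 does report an acute block: supply stops and the existing protein rapidly decays. I'll run the ordinary blot against vehicle and take a sharp drop as evidence that cycloheximide inhibited translation.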